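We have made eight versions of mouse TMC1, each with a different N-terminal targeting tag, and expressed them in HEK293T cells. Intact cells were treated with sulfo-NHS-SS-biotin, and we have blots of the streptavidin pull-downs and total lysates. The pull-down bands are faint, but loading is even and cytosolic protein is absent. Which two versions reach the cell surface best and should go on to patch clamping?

A molecule enters the pull-down only if it reaches the surface and presents a reactive amine. Thus band intensity B ∝ S × E, where S is surface abundance and E is labeling efficiency. Loading and leakage controls measure neither. For mouse TMC1, E is small even at the surface, probably because its extracellular lysines are inaccessible, although that explanation is untested. A faint band therefore cannot establish low S.

To eliminate E, measure position. Fuse mCherry to each C terminus and coexpress EGFP-CAAX, including surface-targeted and ER-retained controls. Select cells blind and take confocal sections with clear edges, holding acquisition and threshold rules constant. Delivered protein overlaps the marker, so calculate a thresholded Manders coefficient per cell:

M = marker intensity where both channels exceed threshold ÷ all above-threshold marker intensity.

Rank means across independent transfections, treating differences within replicate variation as ties, since fine ranking is unvalidated. Overlap cannot prove insertion, so blot isolated plasma membranes from the leaders and retained control, normalize to Na/K-ATPase, and probe for ER contamination. Patch the versions that both measurements support.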